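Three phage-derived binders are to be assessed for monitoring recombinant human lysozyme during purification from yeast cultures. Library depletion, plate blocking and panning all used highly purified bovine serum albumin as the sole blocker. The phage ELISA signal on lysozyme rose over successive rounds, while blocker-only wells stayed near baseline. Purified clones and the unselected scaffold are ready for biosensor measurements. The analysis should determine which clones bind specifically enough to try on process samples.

The standard control panel is appropriate. A blocker needs special attention when it contains a relative of the target, as milk does with α-lactalbumin for lysozyme, because depletion may leave cross-reactive clones behind. Here the only blocker was purified serum albumin, which is unrelated to lysozyme in both sequence and fold. The selection gives no reason to add α-lactalbumin.

Each clone will be titrated against lysozyme in twofold steps from about 0.08 to 10 µM, with lower concentrations added if responses saturate. Serum albumin will be tested at 10 µM as the unrelated protein encountered during selection, and cytochrome c at 10 µM as the charge-matched control. The unselected scaffold will be run against all three proteins. Culture material from yeast that does not express lysozyme will check for interference from the intended samples.

All fits will use one orientation and model, and any Kd above 10 µM will be reported as approximate. Clones that bind unrelated proteins will be set aside as sticky. Those with acquired lysozyme binding and negative controls will advance.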